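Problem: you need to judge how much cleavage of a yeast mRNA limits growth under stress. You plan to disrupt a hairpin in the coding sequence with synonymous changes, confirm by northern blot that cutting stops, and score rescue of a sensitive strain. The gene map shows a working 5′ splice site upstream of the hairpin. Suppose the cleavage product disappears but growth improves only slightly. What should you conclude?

That upstream 5′ splice site could pair with a site your edit creates. In budding yeast BDF2, a synonymous hairpin edit leaves no detectable Rnt1p cleavage product, yet makes a 3′ splice site that cells use. It rescues cells lacking BDF1 in 0.6 M NaCl less than a four-codon deletion does, so use the deletion there. Other genes may or may not behave this way. Before calling cleavage unimportant in yours, build a small in-frame deletion and grow it beside the substitution, at a stress level where rescue is clear but not saturated.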